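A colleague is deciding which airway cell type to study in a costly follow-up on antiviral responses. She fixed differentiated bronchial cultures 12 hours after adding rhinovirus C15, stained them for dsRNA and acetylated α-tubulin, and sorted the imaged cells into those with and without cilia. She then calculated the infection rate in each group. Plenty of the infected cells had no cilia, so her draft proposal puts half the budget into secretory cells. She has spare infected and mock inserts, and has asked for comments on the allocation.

Ciliated cells infected with rhinovirus C can lose their apical tubulin staining within 12 hours and still express FOXJ1. Her grouping would move those cells into the non-ciliated category, lowering the apparent infection rate of ciliated cells and raising that of the rest. The case for secretory cells could therefore come from the scoring itself.

Before committing money, she should stain the spare inserts for FOXJ1, dsRNA, tubulin and nuclei, set thresholds on matched mocks, and trace signals to their nuclei in full-depth stacks. FOXJ1-positive cells count as ciliated regardless of tufts, with tubulin appearance noted separately. Clearly tufted cells without FOXJ1 also count, but should be flagged. For each donor, she can then recalculate each rate as infected cells of that class divided by all cells of that class.

Experience elsewhere is mixed and the size of the bias is unknown, so she should verify that tuftless FOXJ1-positive cells are overrepresented among infected cells relative to neighbors and mocks. Any remaining infected non-ciliated cells need a secretory marker before being called secretory.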